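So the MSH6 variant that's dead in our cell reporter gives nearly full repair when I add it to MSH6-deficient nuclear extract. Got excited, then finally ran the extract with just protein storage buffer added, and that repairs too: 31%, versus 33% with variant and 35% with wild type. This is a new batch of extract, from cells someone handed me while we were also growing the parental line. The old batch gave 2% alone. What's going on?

Your new extract is almost certainly repair proficient, probably because the cells were the parental line or a mixture. With 31% background and no real gain from wild type, this experiment says nothing about the variant, and your reporter result stands.

1. Blot the new, old and parental extracts for MSH6. A band in the new batch confirms the mix-up. Genotype any remaining cells at the MSH6 locus, because STR profiling won't distinguish a knockout from its parent.
2. If MSH6 is absent, run both batches on the same substrate prep, with and without storage buffer, using fresh reagents. If the old batch now repairs too, suspect MutSα in the buffer or homoduplex in the substrate. Digesting untreated substrate will reveal the latter.
3. If only the new batch repairs despite lacking MSH6, consider MutSβ acting on a loop substrate, or nick translation through the mismatch. Use a G-T mismatch and include a nicked homoduplex or a more distant nick to assess background synthesis.

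Meanwhile, thaw a verified early-passage knockout and grow it separately for new extract. Accept a batch only if it gives under about 5% alone and is clearly rescued by wild type. If you have any old extract left, you can test the variant now, titrating it beside wild type because excess protein can hide a partial defect.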